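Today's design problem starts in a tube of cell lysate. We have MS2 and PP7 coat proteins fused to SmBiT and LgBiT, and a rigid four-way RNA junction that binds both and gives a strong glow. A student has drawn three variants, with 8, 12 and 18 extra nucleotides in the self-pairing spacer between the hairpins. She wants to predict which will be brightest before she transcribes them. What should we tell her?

Many of you will pick 8 because it is shortest. Others will multiply 12 by 33 degrees and call it roughly a full turn. But 33 degrees is the twist per base pair, and this spacer spends two nucleotides on each pair.

So fold the whole tag and count. If everything pairs, she has added four, six and nine pairs, which gives about 130, 200 and 300 degrees. At 0.28 nm per pair, the extensions are 1.1, 1.7 and 2.5 nm.

Now rank by angle, and use distance only afterward. The first two variants swing the reporter halves away from each other and may be completely dark. Glycine-serine linkers are unlikely to save them. The third comes most of the way around, so it should be the best of the three, though dimmer than the parent.

These angles are approximate, and the explanation rests on luminescence and modeling in one scaffold family. How could she check it? She could extend the series past 20 added nucleotides and compare equal amounts of RNA. Distance alone predicts a steady fall, whereas rotation predicts that the light comes back.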